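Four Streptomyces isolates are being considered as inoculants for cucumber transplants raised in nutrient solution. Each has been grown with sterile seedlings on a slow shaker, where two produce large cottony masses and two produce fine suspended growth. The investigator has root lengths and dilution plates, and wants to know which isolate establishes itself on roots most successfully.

The customary ranking uses thoroughly washed roots, which ignores whatever colonizing growth the wash tears away. Write the balance as retained = original − detached. Retained biomass tracks the original only if all isolates lose similar proportions, yet cottony growth may lose most of its bulk.

It follows that detachment should be minimized and observed. Use two unhurried dips throughout, and image spare roots before and after.

Because detachable material can also found new biofilms, a second measurement is needed. Colonize at least six additional seedlings per isolate for 48 hours, dip them, and shake each with a sterile companion in fresh medium for another 48 hours at around 90 rpm. Dip the companion, disperse its bacteria and plate them. Compare mean log CFU per millimeter across isolates in both assays, trusting the companions more if the orders diverge and stripping is obvious.

This reasoning has support only in one Bacillus lineage, so let the images decide whether it applies. Unbroken filaments depress both counts, so examine the suspensions microscopically too.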